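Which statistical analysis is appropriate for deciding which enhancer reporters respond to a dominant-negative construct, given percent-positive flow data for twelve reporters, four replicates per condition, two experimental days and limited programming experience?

Use a two-way ANOVA for each reporter, with condition and experimental day as factors, then correct for testing twelve reporters. Including day stops a general shift between experiments from obscuring the effect of the dominant negative.

Enter one value per independently transfected sample, ideally the percentage positive among transfected cells. Individual cells and repeat readings of one tube are not replicates. Because percentages bunch up near 0 and 100, transform them first in a spreadsheet using the logit, LN((positive + 0.5)/(negative + 0.5)), with cell counts as the inputs.

Prism handles the rest without programming, and jamovi is a free option for the ANOVAs. Fit the two main effects, collect the twelve condition p-values and apply a Benjamini-Hochberg correction at a 5% false discovery rate. This requires both conditions on each day. If controls and dominant negatives were run on different days, you'll need to repeat them side by side.

Call a reporter responsive if it passes that correction, moves in the same direction on both days and changes by an amount you consider meaningful, chosen beforehand. Repressor fusions may raise even unrelated enhancers, which an empty reporter can miss. If you used one, call an increase specific only if its fold change clearly exceeds that of an active enhancer from an unrelated cell type on both days. Test this as a reporter-by-condition interaction on log percentages, keeping day and the correction.

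Plot the original percentages with every replicate colored by day, and report effect sizes with confidence intervals. With four replicates, a nonsignificant result can still hide a modest response, so give borderline reporters a third day. For any that are nearly 100% positive, compare fluorescence intensity instead.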